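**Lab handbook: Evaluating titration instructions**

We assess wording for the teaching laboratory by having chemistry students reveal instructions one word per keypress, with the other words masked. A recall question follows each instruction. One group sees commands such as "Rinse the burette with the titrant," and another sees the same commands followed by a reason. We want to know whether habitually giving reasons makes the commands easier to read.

Give both groups instructions of equal total length. Longer sentences alone can make identical opening words roughly 25% faster, even under recall testing, which could pass for improved clarity.

1. Attach a neutral ending as long as each reason to the comparison commands, so that only content differs.
2. Assign students randomly and compare log times on the command words, since these are shared.
3. Include a bare-command group and compare it with the neutral-ending group, because the length effect is untested for laboratory instructions.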